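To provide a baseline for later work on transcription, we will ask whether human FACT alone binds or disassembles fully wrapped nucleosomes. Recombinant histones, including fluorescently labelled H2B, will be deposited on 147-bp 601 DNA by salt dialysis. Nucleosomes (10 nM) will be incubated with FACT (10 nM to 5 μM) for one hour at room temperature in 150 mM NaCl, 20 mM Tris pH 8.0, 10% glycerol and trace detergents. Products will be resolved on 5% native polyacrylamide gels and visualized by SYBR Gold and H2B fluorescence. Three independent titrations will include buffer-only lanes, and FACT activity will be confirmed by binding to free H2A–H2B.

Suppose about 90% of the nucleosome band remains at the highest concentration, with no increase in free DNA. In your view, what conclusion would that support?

The result would support the conclusion that human FACT alone neither stably binds nor appreciably disassembles fully wrapped 601 nucleosomes under these conditions.

At 5 μM, FACT is in 500-fold excess, so a complex that survived electrophoresis with a dissociation constant of even a few micromolar would remove half or more of the nucleosome band. A 10% loss is close to ordinary loading variation. Disassembly would also deplete that band, yielding free DNA or subnucleosomal particles with less H2B, which the two signals can reveal. Binding to free H2A–H2B makes inactive protein an unlikely explanation, although the gel would not capture fleeting contacts.

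One might wonder whether the unusual stability of 601 conceals an activity. Weaker sequences unwrap more readily and could give FACT more access to the histone surfaces it binds. That would matter for a claim about all genomic nucleosomes, but the question here concerns the fully wrapped state, and 601 supplies a uniform population of exactly that. Its ends still open transiently, and an hour with such an excess gives FACT ample opportunity to trap them. The sequence therefore suits the purpose.

This is a sound baseline for the transcription work. If FACT later engages these nucleosomes as polymerase passes through, that would point to a need for prior disruption of histone–DNA contacts.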